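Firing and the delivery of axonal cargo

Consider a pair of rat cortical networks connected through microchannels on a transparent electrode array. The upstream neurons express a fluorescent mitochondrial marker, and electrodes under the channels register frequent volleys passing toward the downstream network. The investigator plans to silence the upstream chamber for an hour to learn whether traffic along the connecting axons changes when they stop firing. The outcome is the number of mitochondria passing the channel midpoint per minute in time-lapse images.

Choose a silencer by asking what the axons must still be able to do. When they must answer an electrical pulse in the channels, upstream tetrodotoxin (TTX) is risky, because it may reach the stimulation site and remove the very response being tested. Blocking upstream glutamate receptors is then the better course. Here the outcome is cargo movement, which is driven by motor proteins, and the investigator wants the axons to stop spiking. TTX is the appropriate drug, and its entry into the channels does no harm. Receptor antagonists would be less suitable because they permit intrinsic firing.

Collect baseline movies and electrical recordings, then bring the upstream medium to 1 µM TTX. Hold the downstream surface roughly 2 mm higher to limit exposure of the second network. Allow 20 minutes for the disturbance to settle, verify on the channel electrodes that the volleys have ceased, and image the same fields again. Compare the change in mitochondrial traffic with that in devices given a drug-free medium exchange and the same illumination.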